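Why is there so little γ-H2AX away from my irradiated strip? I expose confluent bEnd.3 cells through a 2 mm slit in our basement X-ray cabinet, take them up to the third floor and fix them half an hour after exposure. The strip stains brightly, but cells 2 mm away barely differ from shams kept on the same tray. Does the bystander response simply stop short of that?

It may reach farther if you stop carrying the dishes. Cells appear to renew the signal as they pass it on, and sloshing probably dilutes the local messengers they need. Your shams have no radiation signal to lose, so subtracting them cannot restore it.

Leave some dishes warm and untouched in the cabinet until fixation at 30 minutes. Carry others as usual, with shams for both groups. At 2 mm, stationary minus carried sham-subtracted scores estimates your loss. Evidence is limited, so measure this yourself, and treat your present numbers as probable underestimates.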